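# Telling rays from early cells in wood single-cell data

## What goes wrong with cambial markers?

In single-cell data from differentiating poplar xylem, marker-based labels for early cells and ray parenchyma can come out swapped relative to labels based on microdissected cells. Rooting a trajectory by WOX4, PXY and PIN1 may therefore run the ray lineage backward. This rests on a single comparison, with labels transferred between poplar species. Results differ between labs, so check your own material.

One unproven explanation is that rays also express these genes, which could mislead in situ validation too. Alternatively, the cluster may contain real cambial cells, such as ray initials. Debarked *Populus trichocarpa* yields few or no initials, with their marker ANT nearly absent, but your peeling may leave different layers.

## How do I assign identity and direction?

Matching clusters to microdissected references before choosing a root is workable, though not proven more accurate.

1. Cut 16-micrometer cryosections and dehydrate them in 99.5% ethanol. Laser-microdissect fibers from transverse sections, and pitted vessels and central rays from tangential sections. Collect one cell type per slide, within 30 minutes.
2. Sequence amplified mRNA from three replicates per type, each about 1.6 square millimeters. Allow roughly six times longer to collect rays.
3. Compute Pearson correlations between each cell's UMI counts and each reference's mean TPM.
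4. Count genes upregulated in both the cluster (against all other cells) and the reference (against both others). Require adjusted P below 0.05, at least twofold enrichment and reference mean TPM above 4. Assign identities where correlations and counts agree.
5. Expect photosynthesis genes in rays, the most abundant expansin in vessels, and secondary-wall genes, especially monolignol genes, in fibers. Rays also express monolignol genes moderately.
6. Seek separate ray and fusiform (axial) origins where meristem-initiation genes peak, with cellulose and hemicellulose genes rising toward vessels and fibers. Compare this order with serial-section expression. Without lineage tracing, direction remains a hypothesis.

## Where does this apply?

Reference matching works in *P. trichocarpa*. Whether the swap occurs in bark-side samples, other hardwoods or conifers is not established. The usual marker-based root is reasonable when independent evidence shows that the cluster is cambial.

## Should I root at my WOX4/PXY/PIN1-high cluster?

Score its photosynthesis, meristem-initiation and ANT expression against other clusters. If only photosynthesis is high, label it putative ray and don't root there. If meristem genes are high and photosynthesis low, keep it as a candidate origin, even without ANT. Otherwise, subcluster and omit arrows until you have references including cambium. If you cannot check, leave the trajectory unrooted.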